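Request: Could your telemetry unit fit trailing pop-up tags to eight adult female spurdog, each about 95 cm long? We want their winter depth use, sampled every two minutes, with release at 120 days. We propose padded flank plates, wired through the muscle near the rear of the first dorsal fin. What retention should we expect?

Reply: Whenever a towed instrument hangs from soft tissue, we ask whether the fastening could work its way out before the job ends. That takes time as well as force. In spurdog, wires slowly migrate through this muscle, probably because of drag, and tags can be lost at around six to seven months. For a year's tracking, we would therefore anchor the front wire in the cartilage at the base of the first dorsal spine.

Your tags let go at four months, however, and the rearward placement holds for about six in females of this size. You can expect the attachments to last until the programmed date. We will fit them where you propose, with the usual 0.8 mm stainless wire and 3 mm silicone pads.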